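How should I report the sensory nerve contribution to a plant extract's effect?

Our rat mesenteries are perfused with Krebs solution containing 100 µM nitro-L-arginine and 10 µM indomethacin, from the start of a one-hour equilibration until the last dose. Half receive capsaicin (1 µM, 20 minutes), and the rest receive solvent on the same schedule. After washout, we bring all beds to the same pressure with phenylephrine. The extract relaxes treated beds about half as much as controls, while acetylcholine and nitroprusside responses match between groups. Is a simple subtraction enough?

Your buffer already contains nitro-L-arginine and indomethacin in both groups, and that makes the subtraction appropriate.

Trouble with capsaicin arises when nitric oxide (NO) synthesis is available to the test substance. Capsaicin releases the sensory peptide CGRP, which can shut down stimulated endothelial NO production, and prostanoids then fill in so that acetylcholine seems unaffected. An NO-dependent dilator can consequently pass for a neural one. In your experiment, NO synthase and cyclooxygenase were inhibited well before treatment and stayed inhibited. The controls therefore had no NO advantage over the treated beds, and prostanoid compensation was blocked as well.

For each bed, divide the pressure fall caused by the extract by the pressure rise caused by phenylephrine, and multiply by 100. Take the solvent average minus the capsaicin average, and report it with its confidence interval, counting each rat once. With timing and tone matched and the reference dilators unaffected, the result supports a sensory nerve contribution of about half the response under these conditions. Include the buffer composition in the figure legend.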